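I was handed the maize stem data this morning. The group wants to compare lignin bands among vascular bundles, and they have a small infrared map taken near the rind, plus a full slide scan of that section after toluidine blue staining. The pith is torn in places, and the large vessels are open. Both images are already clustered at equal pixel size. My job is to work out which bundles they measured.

Plain mutual information (MI) would credit cell walls lying consistently over empty slide, drawing the match toward tears and edges. A separate background class wouldn't stop that. I need those pairings penalized, with tissue pairings left free.

I'll mark background in both images, using low raw absorbance and near-white pixels, then maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), in bits, with α = 0.25. The fraction empty in exactly one image is m, and in both is b. If b = 0, the last term goes. Plants are outside the evidence I know, so I'll check bundle overlays.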